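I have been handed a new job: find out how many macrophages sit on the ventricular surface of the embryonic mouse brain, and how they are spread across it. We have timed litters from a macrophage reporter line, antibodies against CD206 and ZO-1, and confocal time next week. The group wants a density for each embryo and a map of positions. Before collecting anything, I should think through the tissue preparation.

My first instinct is cryosections, since a slide ought to hold everything still. But what holds these particular cells? They cling to an open surface with no tissue around them. During processing they detach and pile up on the glass, so my density would be low and my map would show false floaters. Bare floating slices lose them too, in patches that no correction factor could repair.

So they need a cover before staining. I'll embed each fixed brain in agarose, ventricles unopened, and cut vibratome slices of about 500 µm. Cutting exposes the lumen, which makes the next step the one that matters: with minimal rinsing, I'll drop fresh agarose onto every slice, add a coverslip, and remove it once the gel sets. Then I'll stain through the gel, image away from the cut faces, and count attached cells per surface area.

That should keep density and position close to life. Published support is thin, so I'll photograph the reporter signal before and after staining to see whether my cells stay put.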